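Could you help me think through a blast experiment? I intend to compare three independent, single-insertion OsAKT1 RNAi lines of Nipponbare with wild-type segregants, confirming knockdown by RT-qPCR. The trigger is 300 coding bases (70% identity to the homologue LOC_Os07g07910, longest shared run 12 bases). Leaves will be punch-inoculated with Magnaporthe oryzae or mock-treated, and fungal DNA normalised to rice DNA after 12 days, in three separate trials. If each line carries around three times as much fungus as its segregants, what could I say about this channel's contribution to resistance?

The first concern is whether the trigger also silences LOC_Os07g07910. Silencing works through small RNAs of about 21 nucleotides, and efficient targeting in plants requires extensive pairing. With 70% identity and no shared run beyond 12 bases, a typical small RNA would have about six mismatches and none would match perfectly. Suppression strong enough to explain a threefold phenotype is therefore unlikely. Independent lines share the trigger and cannot exclude it, but adding the homologue to the planned RT-qPCR would be an easy check.

The second concern is whether the assay suits these plants. Punch inoculation is an established method for rice leaves, and the DNA ratio assumes comparable tissue samples with similar amounts of recoverable host DNA. Necrosis or potassium deficiency could lower that denominator, but producing the whole effect would require losing about two-thirds of the rice DNA. That is unlikely in equal-sized segments from matched leaves, and would show in the rice Ct values and mock samples. Wounding does largely bypass surface penetration, so the assay mainly measures subsequent colonisation.

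With knockdown confirmed, the result would support the conclusion that OsAKT1 contributes positively to blast resistance in Nipponbare. Agreement among three lines, each compared with its own segregants, makes insertion or tissue-culture effects implausible. A suitable statement is that reducing OsAKT1 expression increased relative fungal biomass about threefold, 12 days after wound inoculation with the tested isolate. Whether the channel acts through potassium nutrition or more directly in defence signalling would remain open.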